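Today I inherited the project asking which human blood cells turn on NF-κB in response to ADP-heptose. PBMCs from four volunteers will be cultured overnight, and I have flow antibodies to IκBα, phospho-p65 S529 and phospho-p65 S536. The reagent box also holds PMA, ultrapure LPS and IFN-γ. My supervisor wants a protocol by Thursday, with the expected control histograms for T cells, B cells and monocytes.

The prediction that matters most is for T cells in PMA. Cytokine work would lead me to sketch a large IκBα-high remainder, since there is no ionomycin. But protein kinase C can drive IκB kinase without that help. I should draw essentially the whole T cell population moving left for IκBα and right for both phospho-sites, and the same for B cells. Monocytes should show no robust PMA shift. LPS should give the reverse pattern, moving monocytes strongly and neither lymphocyte population.

My protocol follows from that.

1. For every volunteer, I'll set up vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS beside the test ligand, since neither control covers all three gates.
2. I'll stimulate for 30 minutes in a 37°C water bath, which suits all three markers.
3. I'll add ten volumes of fixative for 10 minutes at 37°C, permeabilize in methanol-based buffer on ice for 30 minutes, then block and stain.
4. I'll gate with CD3, CD20 and HLA-DR, which tolerate this processing. HLA-DR-positive cells lacking the other two will approximate monocytes.
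5. I'll overlay each lineage on its own vehicle sample and look for IκBα loss together with phospho-p65 gain. A peak that moves as a whole can still overlap vehicle.

If many T cells stay put in PMA, I'll examine the stock, bath temperature and fixation first. Flat monocytes are fine provided LPS moves them.

ADP-heptose should activate somewhat over half of unprimed B cells but few T cells or monocytes. Before calling those negative, I'll prime for 16 hours with 1,000 U/mL IFN-γ and include a priming-only tube. I'll confirm monocyte responses by cytokine secretion, because IFN-γ itself raises their CD69.

Support for these patterns is narrow and may not extend to other doses or times. I'll pilot the shift sizes and check freshly isolated cells too.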